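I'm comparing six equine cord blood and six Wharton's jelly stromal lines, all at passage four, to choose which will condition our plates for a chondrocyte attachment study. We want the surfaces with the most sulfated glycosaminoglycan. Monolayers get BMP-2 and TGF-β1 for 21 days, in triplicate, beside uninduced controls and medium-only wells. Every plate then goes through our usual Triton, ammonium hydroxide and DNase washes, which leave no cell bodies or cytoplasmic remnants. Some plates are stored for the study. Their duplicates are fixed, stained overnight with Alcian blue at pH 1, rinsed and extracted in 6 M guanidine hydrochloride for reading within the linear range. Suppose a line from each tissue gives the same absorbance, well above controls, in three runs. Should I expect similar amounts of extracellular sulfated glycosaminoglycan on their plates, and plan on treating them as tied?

Alcian blue reports whatever suitable negative charge remains in a well, so the meaning of your tie depends on what is there when you stain. In an intact monolayer, material within or on the cells could contribute, and two lines could match while depositing different amounts of matrix. Your washes remove the cell bodies and cytoplasm first, and DNase deals with the DNA. What remains to bind the dye is extracellular.

Could the two tissues leave different substances that stain alike? Wharton's jelly cells can make abundant hyaluronan, but at pH 1 its carboxyl groups are largely uncharged, while sulfate groups still bind the dye. Any calcium phosphate encouraged by BMP-2 should largely dissolve overnight in that acid. The medium-only wells account for adsorbed medium components and staining of the plastic, and your signal is well above the controls. Extracting the whole well averages out patchy deposition, while reading within the linear range rules out a tie imposed by the instrument's ceiling.

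The washes may strip some proteoglycan, perhaps more from one line than the other. That would matter if you were comparing how much the cells produced, but your stained duplicates have undergone the same washes as the plates the chondrocytes will meet. For the same reason, there is no need to correct for cell number. You are choosing a surface, so the amount left per well is the relevant quantity.

Equal dye binding does not establish identical chain types, sulfation patterns or accompanying proteins, and chondrocytes could still attach differently. Those are possible findings of the attachment study, and they give you little reason to doubt an approximate match in amount that has held over three runs.

Yes, I would expect similar amounts of extracellular sulfated glycosaminoglycan, with good confidence to within the scatter of your replicates. That applies to these two lines, without implying that their source tissues are generally equivalent. Treat them as tied, and if they lead your ranking, choose between them on practical grounds such as growth and available stocks.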